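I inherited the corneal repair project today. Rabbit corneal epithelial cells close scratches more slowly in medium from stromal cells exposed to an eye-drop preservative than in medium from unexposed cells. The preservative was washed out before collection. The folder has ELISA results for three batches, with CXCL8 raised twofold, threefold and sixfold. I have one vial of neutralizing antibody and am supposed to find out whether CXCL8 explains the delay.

I should titrate the antibody in the scratch assay to bring CXCL8 back to its control level. One large dose is tempting, but if these cells need some CXCL8, stripping it out would keep them slow and I would wrongly clear it.

I'll start with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusted for potency, in both exposed and unexposed media. Each dose needs matched isotype wells, and I'll include a serum control. My score, from percentage closure, will be (exposed with antibody − exposed with isotype)/(unexposed with isotype − exposed with isotype). I want the lowest dose that gets near 1 without holding back the unexposed wells.

Can the batches share a dose? I can't assume so. As an untested ranking, 1 − control/treated gives a half, two thirds and five sixths to neutralize, so enough antibody for the richest could overshoot the weakest. I'll titrate each and recheck neighboring doses on new medium.

I'm borrowing this idea from slim trophoblast evidence, so I'll also add graded CXCL8 to unexposed medium and see whether closure falls.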